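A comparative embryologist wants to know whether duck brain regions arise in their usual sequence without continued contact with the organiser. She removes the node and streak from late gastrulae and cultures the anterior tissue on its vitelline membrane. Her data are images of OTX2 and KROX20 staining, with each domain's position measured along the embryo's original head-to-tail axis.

Final position equals starting position plus displacement, so marker order reveals patterning only if regions have not passed one another. Excision creates two free halves and a gap. Loosely confined chick halves grow forwards, collide and are deflected into that gap, often carrying OTX2 behind KROX20.

Preventing this displacement means closing the gap and keeping it closed. She should therefore push the edges together and burn membrane spots closely around the entire explant, using a soldering iron at about 250°C. The evidence is limited to chick examples, so she should confirm healing and orientation by filming her duck cultures.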